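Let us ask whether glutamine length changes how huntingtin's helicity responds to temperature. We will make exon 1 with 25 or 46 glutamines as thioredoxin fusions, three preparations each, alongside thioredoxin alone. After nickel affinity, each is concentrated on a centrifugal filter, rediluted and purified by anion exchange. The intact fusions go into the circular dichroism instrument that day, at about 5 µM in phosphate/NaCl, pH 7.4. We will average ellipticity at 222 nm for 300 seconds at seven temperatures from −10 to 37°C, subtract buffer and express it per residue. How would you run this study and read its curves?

Self-association deserves a thought, because the centrifugal filter briefly concentrates the protein and the 46-glutamine construct is the more prone to aggregate. To distort the comparison, though, a sizeable fraction would have to remain associated. You redilute, purify by anion exchange and measure the same day at 5 µM with solubilising thioredoxin still attached, so that is unlikely. Agreement after rewarming, and at a severalfold different concentration, would be sufficient reassurance.

The coldest point lies below the buffer's freezing point. Small, clean samples often supercool to −10°C, and ice would announce itself through an abrupt jump in detector voltage, so at worst you would lose that point. Measure it last, before the return to warmth, under a dry nitrogen purge.

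I would run the study as planned, using a 1 mm cell, which should give roughly 10 millidegrees, and equilibrating before each 300-second average. Measure concentrations carefully and take full spectra at the extremes to confirm a helical change. Because per-residue values include the carrier, multiply each by its residue count, subtract the molar thioredoxin curve at the same temperature, and divide by the remaining residues. Expect smooth curves that become more negative on cooling, with comparatively little change in thioredoxin alone. A reproducibly steeper corrected curve for 46 glutamines would mean that length increases the temperature dependence of helicity, whereas parallel curves would indicate a similar response per residue.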